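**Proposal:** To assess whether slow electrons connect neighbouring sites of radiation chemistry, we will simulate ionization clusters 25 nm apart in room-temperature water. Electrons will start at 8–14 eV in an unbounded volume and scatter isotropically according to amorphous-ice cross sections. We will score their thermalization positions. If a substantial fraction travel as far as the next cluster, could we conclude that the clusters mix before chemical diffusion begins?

**Review:** Edge artefacts are a common objection to such calculations, but an unbounded volume has none.

My concern is that the conclusion rests on an absolute length, calculated from scattering in a different phase. The reach of any random walk depends on how soon the walker loses its direction. If that property is imported, the predicted reach may say more about the source of the data than about the intended medium.

Here the walkers are electrons, and ice supplies their turning rate. That rate can be too low for liquid water, especially below 20 eV, although isotropic deflection is the proper way to use it. Distances may be inflated by up to roughly fourfold, enough to make separate clusters appear connected. It is unknown whether this reflects ice itself or the analysis of its backscattering. The proposed result would therefore not establish early mixing.

Please rebuild the elastic step from liquid-derived mean free paths and their matching angular distributions, since multiplying the ice values cannot correct all energies together. Not every laboratory finds the same discrepancy, so benchmark both versions. Use photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at your starting energies, multiplying any quoted Gaussian spur width by √3. Claim mixing only if it persists in a model that meets both benchmarks.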